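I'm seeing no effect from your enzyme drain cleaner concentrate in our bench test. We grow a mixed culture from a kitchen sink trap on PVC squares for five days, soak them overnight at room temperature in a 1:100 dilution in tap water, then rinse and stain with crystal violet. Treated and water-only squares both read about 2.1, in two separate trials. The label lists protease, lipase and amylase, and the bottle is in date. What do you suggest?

I'd first check whether the readout is saturated, because 2.1 is near the top of the useful range on many readers and could hide a real difference. Dilute both extracts 1:5 and 1:10 in the same solvent and reread them. Also stain sterile PVC squares soaked in water or product, since the plastic and product residue can hold dye. If the diluted, blank-corrected readings still match, the cleaner isn't removing much under these conditions.

The next suspect is the exposure. A 1:100 dilution at room temperature may be too mild for an established film. Compare 1:100, 1:10 and the label dose, freshly diluted, at room temperature and at 35 to 40 °C. Use dechlorinated water, at least three squares per condition and a water control at each temperature. Enzymes often loosen material without detaching it, so follow the soak with a standard flush, such as five minutes in fresh water at 150 rpm, to mimic a running drain.

It's also quite possible that the enzymes don't suit this film. Protease, lipase and amylase digest food residues, while many bacterial matrix polysaccharides resist all three. Include squares coated with a dried mixture of milk, starch and cooking fat, and score those by weight loss. If they come clean while the biofilm stays, the product is working on food soil but not on your culture.

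Poor storage can inactivate even an in-date bottle. For a quick protease check, spot the concentrate and your working dilution on skim milk agar beside a boiled sample. You should see clearing by the next day from the unboiled product. If even the concentrate does nothing, request a replacement, quoting the lot number.

In the same run, soak a few squares separately in 1% sodium hydroxide as a positive removal control, wearing gloves and eye protection. If that strips the film and warm, active product at 1:10 doesn't, brushing with an alkaline cleaner is the better choice for this biofilm.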